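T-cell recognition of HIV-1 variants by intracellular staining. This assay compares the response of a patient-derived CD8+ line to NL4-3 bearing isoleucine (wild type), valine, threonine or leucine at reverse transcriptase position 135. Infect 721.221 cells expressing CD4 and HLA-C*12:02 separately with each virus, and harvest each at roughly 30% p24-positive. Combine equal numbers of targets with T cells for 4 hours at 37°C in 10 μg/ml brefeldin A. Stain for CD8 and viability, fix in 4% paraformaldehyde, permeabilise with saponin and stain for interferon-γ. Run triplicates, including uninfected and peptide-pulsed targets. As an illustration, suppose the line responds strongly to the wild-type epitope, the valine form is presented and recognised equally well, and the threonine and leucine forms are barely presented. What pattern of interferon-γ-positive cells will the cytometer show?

Intracellular staining counts the T cells that were triggered during the incubation. A cell that recognises its peptide on HLA-C*12:02 begins making interferon-γ, and brefeldin A blocks secretion so that the cytokine accumulates. Fixation holds it in place, and saponin admits the antibody. The readout is the percentage of live CD8+ cells that stain above the uninfected-target background.

That percentage depends partly on how many targets carry antigen, so a virus that infected poorly could look like an escape variant. Here, however, each culture is harvested at roughly 30% p24-positive and equal numbers of targets are added. Every well therefore receives about the same number of infected cells. A residual difference, say 27% against 33%, could shift a response by roughly a fifth at most, which is far too little to reduce a strong response to near background.

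The cytometer will show a distinct interferon-γ-positive population with wild-type virus and one of similar size and brightness with the valine variant. The threonine and leucine variants will give few positive cells, at or just above the level seen with uninfected targets, because too little of the epitope reaches the surface to trigger most of the T cells. Uninfected targets should give almost none. Targets pulsed with wild-type peptide should give a strong response, often the highest, since nearly all of them display abundant epitope. The absolute percentages will depend on how much of the line is epitope-specific and on the ratio of T cells to targets.

Report the mean and spread of each triplicate after subtracting background, alongside the p24 percentage for that culture. The expected order is isoleucine and valine about equal, with both far above threonine and leucine. This indicates that threonine or leucine at position 135 allows infected cells to escape recognition by this line, whereas valine does not.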